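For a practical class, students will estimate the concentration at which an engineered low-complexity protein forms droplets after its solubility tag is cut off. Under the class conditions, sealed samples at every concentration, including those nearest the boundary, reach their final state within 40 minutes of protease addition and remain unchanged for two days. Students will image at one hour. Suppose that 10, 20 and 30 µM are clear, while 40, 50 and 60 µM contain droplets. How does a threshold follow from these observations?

Begin with what produces a positive image. Let c be the concentration of cleaved protein and c* the threshold. When c is below c*, the uniform solution is stable and stays clear. When c exceeds c*, separation into droplets and a dilute phase is favorable.

Next, include time. Let τ(c) be the interval between protease addition and visible droplets at a concentration that condenses. An image taken at time t is positive when two conditions hold: c > c* and t ≥ τ(c).

Now reason backward from the image. Droplets show that both conditions are met, so a positive sample places an upper bound on c*. A clear image means that either the concentration is too low or the image is too early. It supplies a lower bound only when the second possibility is excluded.

That second possibility matters for slowly condensing proteins. Purified FUS prion-like domain can stay clear for about 10 hours after tag removal before forming droplets, which is why its constructs are compared in sealed chambers at 12 hours.

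Apply the time condition to the class protein. Every sample reaches its final state within 40 minutes, even beside the boundary, and nothing changes over the next two days. Thus τ(c) is at most 40 minutes for every concentration that condenses. At t = 60 minutes, the time condition is always satisfied, and concentration alone decides the image.

Finally, take the tightest bounds. The highest clear sample gives c* ≥ 30 µM, and the lowest positive sample gives c* < 40 µM. The remaining samples agree with these bounds without narrowing them, and the width of the interval comes from the 10 µM spacing of the series.

The students should score at one hour as planned and, for these readings, report a threshold between 30 and 40 µM.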